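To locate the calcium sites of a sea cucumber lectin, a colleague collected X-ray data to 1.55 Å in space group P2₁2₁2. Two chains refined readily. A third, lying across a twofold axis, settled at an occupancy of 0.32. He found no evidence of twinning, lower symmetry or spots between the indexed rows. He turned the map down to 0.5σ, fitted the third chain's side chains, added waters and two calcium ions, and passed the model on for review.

The telling detail is that a whole chain at one-third occupancy shares space with its own symmetry mate. Lowering the contour shows both images together, so his side chains, waters and ions may belong to either. He should rebuild in a temporary ordered supercell.

1. Triple the axis along which one orientation, the other orientation and a vacancy can follow without clashes. Suppose this is a. Keep the space group, confirming that its operators still reproduce the ordered lattice.

2. Copy both ordered chains by one and two original a translations. Include the third chain once, where it avoids its mates, and make every chain fully occupied.

3. Run REINDEX on the merged data with (3h, k, l). Completeness drops to one-third.

4. Extend the free-R flags to all supercell reflections, including the unmeasured ones, while preserving existing assignments. This is the essential step, because REFMAC5 then uses calculated structure factors for the missing 2mFo−DFc terms, and those terms separate the images. A contour of 1.5σ now resembles his earlier 0.5σ.

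5. In Coot, correct the third chain and one copy of each ordered chain, and add solvent. In every round, regenerate the translated copies, refine with NCS restraints, and validate geometry and rotamers.

6. Collapse the model into the original cell and delete the duplicates. Set the third chain and its solvent to 0.33, leaving the rest at 1.0. Run REFMAC5 once against the original data, and check R-free and difference density. Deposit this model with a description of the disorder, supplying the supercell model and map coefficients as support.

Two-thirds of the map terms are calculated, so built features look too good and unbuilt ones too weak. Difference peaks still repeat with the original cell, so each calcium must be assigned to a copy by its coordination. Experience with this approach is very limited, which makes the final checks important.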